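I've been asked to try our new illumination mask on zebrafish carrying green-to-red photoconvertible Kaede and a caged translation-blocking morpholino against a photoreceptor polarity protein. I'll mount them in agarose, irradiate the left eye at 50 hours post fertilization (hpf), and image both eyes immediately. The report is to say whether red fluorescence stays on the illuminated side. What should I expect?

This shuts off synthesis just before the product is needed, which often leaves cells enough to carry on. Photoreceptors start differentiating around 52 hpf, and a polarity phenotype calls for uncaging near 30 hpf. Even ten hours' notice achieves little, probably because existing protein persists. These eyes may therefore develop normally, which would mislead me if I were judging gene function.

But I am only mapping where the light lands. Kaede changes colour through a direct photochemical reaction, however much polarity protein remains. A delayed knockdown cannot move the red signal from one eye to the other.

If the mask works, I expect a red left eye and a green right one, while red on both sides would indicate stray light. I'll irradiate at 50 hpf as requested and image straight away.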